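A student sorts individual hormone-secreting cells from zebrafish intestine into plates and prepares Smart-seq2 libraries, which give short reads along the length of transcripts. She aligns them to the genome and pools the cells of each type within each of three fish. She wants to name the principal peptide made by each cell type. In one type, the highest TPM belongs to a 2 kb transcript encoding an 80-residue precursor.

Question 1. Why might that peptide nevertheless be a minor product?

Answer. Only about an eighth of the transcript is coding sequence (CDS). In sorted cells, as in whole glands, most of such a gene's reads can fall in a long 3′ untranslated region (UTR). TPM credits them all to the gene, even when little RNA covers the CDS.

Question 2. What should she calculate instead?

Answer. After checking CDS boundaries, she should find each gene's depth as aligned CDS bases divided by CDS length, counting overlapping mates once. Within each pool, she divides by the total depth of all coding genes and multiplies by one million, then ranks on the mean across fish. This would not work with 3′-tag droplet libraries.

Question 3. How should she judge the result?

Answer. She should plot coverage for leaders and sharp movers, confirm reads over the mature peptide, and favour the CDS rank where UTR reads explain the change. Transcripts of similar length reveal whether 3′ excess is library-wide. Evidence for the correction is limited, so peptide mass spectrometry is a useful independent check.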